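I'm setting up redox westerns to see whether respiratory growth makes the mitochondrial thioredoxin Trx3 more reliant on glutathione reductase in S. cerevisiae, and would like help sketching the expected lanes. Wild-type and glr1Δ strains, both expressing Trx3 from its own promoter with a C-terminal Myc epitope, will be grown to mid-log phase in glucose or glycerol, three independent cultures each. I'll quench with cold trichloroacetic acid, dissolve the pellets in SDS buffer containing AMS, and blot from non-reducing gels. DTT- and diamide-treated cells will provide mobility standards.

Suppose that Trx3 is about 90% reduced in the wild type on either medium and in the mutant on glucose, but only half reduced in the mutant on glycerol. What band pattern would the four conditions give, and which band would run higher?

AMS trapping was worked out largely on small bacterial thiol–disulfide proteins. It relies on acid stopping thiol exchange quickly, on cysteines becoming accessible in SDS, and on the protein being small enough for about 0.5 kDa per modified thiol to shift it visibly. Trx3 is small even with a Myc epitope, so the roughly 1 kDa difference between its active-site dithiol and disulfide should resolve on a high-percentage gel.

One possible difficulty is that Trx3 sits behind a cell wall and two mitochondrial membranes. A slow quench could allow oxidation during harvesting, but concentrated trichloroacetic acid penetrates and acidifies yeast rapidly. With thorough breakage and the pellet returned to near-neutral pH for labelling, this is unlikely to distort a difference as large as 90% versus 50%.

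Trx3 also has two cysteines outside its active site. If these remain free, they take up AMS in both forms, raising both bands without changing their order. Diamide may oxidise them too, so that standard could run somewhat below the physiological oxidised band.

Reduced Trx3 will therefore run higher, because it binds more AMS. Wild type on glucose, wild type on glycerol and glr1Δ on glucose should each show a strong upper band aligned with the DTT standard and a faint lower band, at about 9:1. The glr1Δ glycerol lane should show two bands of similar intensity. Ratios should be compared within lanes, since total Trx3 may vary with carbon source.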